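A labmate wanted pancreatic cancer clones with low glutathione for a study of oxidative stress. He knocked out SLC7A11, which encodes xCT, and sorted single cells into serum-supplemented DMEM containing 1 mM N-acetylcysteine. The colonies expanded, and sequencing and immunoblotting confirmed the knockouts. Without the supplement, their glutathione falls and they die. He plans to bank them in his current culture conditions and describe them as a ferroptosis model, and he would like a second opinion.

A hasty review would get this wrong by seeing low glutathione and demanding the medium used for GCLC knockouts. That concern belongs to cells that have lost the synthetic enzyme. They die mostly by apoptosis, gain nothing from N-acetylcysteine or vitamin E, and are cloned in fresh 3 mM reduced glutathione plus 100 µM β-mercaptoethanol.

His edit is in xCT, the cystine importer. The cells still have GCLC and can make glutathione when given cysteine, which N-acetylcysteine supplies by another route. Without that supply, xCT knockouts do die by ferroptosis. His supplement and his interpretation are therefore both appropriate.

He should go ahead, keeping 1 mM N-acetylcysteine in the medium during expansion, routine passage and recovery from frozen stocks. There is no reason to reclone or switch recipes.

Reports on this pathway are not uniform across labs, so he should document the phenotype in his own line. He can withdraw N-acetylcysteine with and without 10 µM vitamin E, then measure viability and BODIPY C11 oxidation. Increased oxidation and rescue by vitamin E would support his description.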